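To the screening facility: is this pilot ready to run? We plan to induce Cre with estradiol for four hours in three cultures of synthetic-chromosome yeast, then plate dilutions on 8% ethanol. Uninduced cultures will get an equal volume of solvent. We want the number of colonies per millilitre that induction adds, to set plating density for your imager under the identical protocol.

Most people would ask whether the estradiol's solvent preadapts the cells, but your matched controls cover that.

More interesting is that you assess a population after a damaging treatment, when its least affected members have had time to gain ground. In T cells carrying an HIV reporter, for example, those with silent copies probably outgrow the rest and distort late measurements. Here, yeast that avoid recombination probably enjoy a similar advantage. Even with blank controls, most of your colonies may be unrearranged, and to collect rearranged strains you would want selection for a Cre reporter, followed by genotyping.

Your question, however, concerns how many colonies appear. Each occupies space on the plate whatever its genome, and the later run will use the same protocol, so unrearranged colonies belong in your count. Go ahead, subtract any control counts, and choose the dilution that gives well-separated colonies.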